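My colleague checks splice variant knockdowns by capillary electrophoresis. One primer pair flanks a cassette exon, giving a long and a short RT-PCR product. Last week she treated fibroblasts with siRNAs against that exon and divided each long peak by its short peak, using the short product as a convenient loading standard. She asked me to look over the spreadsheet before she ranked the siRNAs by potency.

Isoforms that an siRNA does not match often rise or fall reproducibly anyway, usually less than the target and in a direction that varies between siRNAs. The short peak therefore cannot serve as a loading standard. Her quotient measures isoform skew, exaggerating knockdown when the short form rises and understating it when that form falls.

I recommended quantifying both variants against stable, unrelated reference genes for each siRNA in three separate transfections. She should report each variant relative to a non-targeting control, with the quotient alongside.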